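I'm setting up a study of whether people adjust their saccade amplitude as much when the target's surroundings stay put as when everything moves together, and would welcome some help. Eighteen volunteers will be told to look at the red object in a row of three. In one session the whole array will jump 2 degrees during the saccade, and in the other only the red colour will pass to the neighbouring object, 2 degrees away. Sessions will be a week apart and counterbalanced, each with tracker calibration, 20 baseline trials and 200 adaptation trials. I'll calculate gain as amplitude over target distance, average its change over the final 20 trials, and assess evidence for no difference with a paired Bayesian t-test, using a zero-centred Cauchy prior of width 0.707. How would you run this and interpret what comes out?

Let's draw the two sessions side by side. Before the saccade the displays match, and afterwards red has moved 2 degrees in both, so we have matched the target error while changing what the surroundings do. What else differs? Each day has its own calibration, but subtracting that day's baseline removes a constant offset, and a 3% scale error changes a gain shift of 0.10 by only 0.003. Any pull of the neighbours on landing position is also present at baseline. Drift would have to differ systematically between conditions, which is unlikely with matched timing and brightness.

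We might also worry that adaptation survives the week. Some can, but it should be small beside fresh adaptation, and separate baselines and counterbalancing limit its influence.

Could the prior manufacture support for no difference? With eighteen people and t near zero, a width of 0.707 gives a Bayes factor of roughly 4 for the null. A width of 0.5 gives about 3, and a width of 1 about 5.5. The strength shifts, but reasonable choices agree in direction, so we keep the planned prior and report that range.

So we can run this as designed, using the same step direction in both sessions, confirming that the display changes before the eye lands, and calculating primary saccade gain against the original target distance. We first confirm that gain changes in both conditions, as I would expect when red defines the goal, and then test the paired changes. A Bayes factor of 3 to 4 for the null is moderate evidence that adaptation is similar whether or not the surroundings move, and is about the most this sample can provide. Values between one third and 3 are inconclusive, and lower values favour a difference. We should also report the interval, roughly half a standard deviation of the paired differences either way, to show how large a difference remains possible.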